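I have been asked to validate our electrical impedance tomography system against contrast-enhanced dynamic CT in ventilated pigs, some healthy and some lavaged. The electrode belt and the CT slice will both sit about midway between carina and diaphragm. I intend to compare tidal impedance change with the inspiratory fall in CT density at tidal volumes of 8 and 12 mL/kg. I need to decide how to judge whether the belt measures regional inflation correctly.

In pigs scanned like this, lung density climbs towards the head by about 3 HU per millimetre. Since inspiration moves tissue caudally, my reference slice probably loses part of its fall to denser lung coming in. The belt senses a much thicker region, so I could end up blaming it for a disagreement that partly belongs to CT.

Other groups' results are mixed, which means I need this profile from our own scanner. I will take three abutting 5 mm slices in one acquisition during ventilation, centred on the reference, in a few pigs. I will keep our normal contrast and segmentation, and compare slice means separately for inspiration and expiration, and for healthy and lavaged animals. I will also follow a vascular fork to see whether it really moves caudally.

Subtracting gradient times displacement is tempting, but nobody has established that it works. I will therefore compare impedance with the raw fall, described as a fixed-plane change. If I see both a cranial rise and caudal movement, I will mark the CT reference as probably conservative.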